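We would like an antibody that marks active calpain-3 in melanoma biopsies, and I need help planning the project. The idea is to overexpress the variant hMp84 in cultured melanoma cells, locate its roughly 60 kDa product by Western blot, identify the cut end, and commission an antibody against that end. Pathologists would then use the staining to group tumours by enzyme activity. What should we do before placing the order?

Find out whether the target fragment needs hMp84 activity, because the whole staining scheme rests on that. In melanoma cells, overexpressed hMp84 and its inactive mutant give similar fragment patterns. An antibody to a shared fragment could be perfectly specific and still label cells whose hMp84 is catalytically dead.

Make C42S in your hMp84 construct and confirm it by sequencing. Transfect empty vector, wild type and mutant into the same line in parallel. At 24 hours, collect attached and floating cells separately and keep both, since the wild type causes detachment. Run one gel, check loading, and compare the 84 kDa protein and its fragments.

A band confined to the wild type would be a candidate, though it could reflect cell death instead of direct self-cleavage. The origin of fragments at endogenous levels in biopsies is unsettled, so you cannot assume they report activation there either.

Hold the order until you have this blot. Expect the 60 kDa product in the mutant lane too, and in that case drop it as the target for an activity marker.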